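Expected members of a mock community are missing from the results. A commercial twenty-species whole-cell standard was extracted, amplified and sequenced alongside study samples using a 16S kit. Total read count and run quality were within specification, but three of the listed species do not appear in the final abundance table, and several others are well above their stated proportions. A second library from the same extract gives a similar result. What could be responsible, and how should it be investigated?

The likeliest cause is incomplete lysis, followed by primer mismatch and then losses or mislabelling during analysis. The repeat library makes a random preparation failure unlikely but tests none of these. The inflated species may simply reflect the others' absence, since proportions must total 100%.

Check the analysis first, because it costs nothing. Map raw reads to the manufacturer's reference sequences. If the missing species are present, follow them through trimming, merging, chimera removal and classification, then correct the step responsible. Look for renamed species and assignments stopping at genus. Also compare against expected 16S copy proportions, and confirm that your depth could detect the rarest members.

If the reads are absent, consider which organisms are missing. Tough Gram-positives suggest lysis, while mismatches near a primer's 3′ end suggest amplification bias. The decisive test is to sequence the matching purified DNA standard alongside a fresh, thoroughly resuspended whole-cell aliquot extracted with stronger bead beating.

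Recovery from the DNA standard points to extraction, so compare bead beating for roughly one, three and five minutes. Absence from both points to PCR, calling for different primers or another region. If results remain ambiguous, run species-specific qPCR on the original extract.

The study samples probably share this bias, so resolve it before interpreting absences, and apply any protocol change to all of them.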